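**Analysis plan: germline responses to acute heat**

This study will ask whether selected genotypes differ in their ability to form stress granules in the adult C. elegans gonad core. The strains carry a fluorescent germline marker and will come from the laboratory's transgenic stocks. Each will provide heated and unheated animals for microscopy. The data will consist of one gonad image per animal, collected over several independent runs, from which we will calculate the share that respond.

**Eligibility.** Only animals fed and reared at 20°C from hatching will enter the main analysis, as documented by measured incubator temperatures. Taking adults from customary warm transgenic stocks would undermine the comparison. Rearing at 24°C leaves large core granules in under a tenth of heated animals, so there is almost no response left for a mutation to reduce. A short stay at 20°C will not qualify an animal.

**Marker.** We will confirm visibility at 20°C. A transgene that silences will be replaced with a TIAR-1 knock-in or CGH-1 staining.

**Treatment.** Mid-L4s will be collected approximately two days after L1 plating and aged 18–20 hours at 20°C. They will then spend three hours on sealed, seeded plates in a 31°C water bath, with unheated siblings remaining at 20°C. Imaging will follow immediately, because recovery clears granules in about four hours.

**Scoring.** Pilot images of stressed and unstressed worms grown at 20°C will define size thresholds. Core granules will be graded blind as large, small or absent, omitting perinuclear P granules. Oocytes will be graded separately. We will compare genotypes within runs by the proportion with large core granules.

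**Run acceptance.** We expect about 85–100% of heated reference animals to be positive, and about 5% or fewer unheated ones. Oocyte granules and hsp-16.2 induction cannot validate a run, since both persist after warm rearing. If only oocytes respond, we will review growth temperature and tiar-1 genotype before altering the heat dose. Any strain that must be grown warm will be reported apart, alongside a positive control reared at 20°C.

**Scope.** Support for the rearing effect is limited to one laboratory and one heat regimen. Before extending it to other stresses or tissues, we will compare siblings grown at both temperatures. Granule loss alone will not be interpreted as lost protection.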